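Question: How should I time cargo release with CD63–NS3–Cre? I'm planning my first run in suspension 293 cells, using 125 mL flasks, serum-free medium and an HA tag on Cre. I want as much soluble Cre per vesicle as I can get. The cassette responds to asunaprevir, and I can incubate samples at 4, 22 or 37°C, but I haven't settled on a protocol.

Best answer: Bovine vesicles inflating the particle count are what people usually warn about, but your medium has no serum. The real decision is whether to save a reaction for after purification. Being able to stop something in a cell doesn't mean that you can start it again in an isolated particle.

NS3 cleavage in these vesicles is such a case, and its cause is unexplained. Load under asunaprevir and you get almost nothing but tethered Cre. Up to three days at either 22 or 37°C won't appreciably improve it, so you would lose the very product you want.

Leave the drug out and let the cassette set the timing. It seems to cut slowly enough that some cargo reaches forming vesicles first. Harvest after 48 hours at 37°C, purify at 4°C, and regard the cleaved fraction as final. Blot for HA and compare free Cre per particle, since early cutting could give a high fraction but poor loading. If it's scarce, change the production conditions or try a C-terminally cleaving DnaB mini-intein.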